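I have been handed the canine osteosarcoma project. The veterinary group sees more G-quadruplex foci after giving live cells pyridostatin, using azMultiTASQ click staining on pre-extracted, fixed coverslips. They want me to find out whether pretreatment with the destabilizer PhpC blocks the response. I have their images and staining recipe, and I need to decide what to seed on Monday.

I should seed PhpC-only coverslips (P) beside vehicle (V), pyridostatin (L) and the combination (PL), then compare the two rises. With this stain, PhpC can itself multiply cytoplasmic foci severalfold, so PL might match L despite real blocking. That rests on little evidence, and P/V will tell me about dog cells. Provided L clearly exceeds V, I'll test whether log[(PL/P)/(L/V)] is negative across independent runs, separately for nucleus and cytoplasm. I'll believe it only if PL − P is also below L − V and the spots remain countable.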